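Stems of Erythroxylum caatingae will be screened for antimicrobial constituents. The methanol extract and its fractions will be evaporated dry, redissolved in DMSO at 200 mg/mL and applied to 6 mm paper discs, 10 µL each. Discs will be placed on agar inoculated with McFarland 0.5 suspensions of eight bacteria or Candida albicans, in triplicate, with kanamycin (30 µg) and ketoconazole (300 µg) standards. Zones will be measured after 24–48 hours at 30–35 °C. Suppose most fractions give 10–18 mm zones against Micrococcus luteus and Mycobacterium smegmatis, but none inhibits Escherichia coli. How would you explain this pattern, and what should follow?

Each disc carries 10 µL of DMSO along with 2 mg of extract, so the solvent deserves a look. DMSO inhibits growth at high concentrations, but this volume quickly dilutes into the agar and normally gives little or no zone, well short of 10–18 mm. Methanol and the fractionation solvents should be gone after drying, and would hardly persist at inhibitory levels.

The paper and agar can retain tannins and slow the spread of lipophilic compounds. That shrinks zones and blurs comparisons between fractions, but it cannot create activity, and the same material evidently diffuses well enough to inhibit two organisms.

The likeliest explanation is therefore real, modest antibacterial activity, with E. coli protected by its outer membrane and efflux pumps. M. luteus lacks that barrier and is very susceptible, while M. smegmatis, despite its waxy envelope, is sensitive to many lipophilic plant compounds. Activity across most fractions suggests shared or multiple constituents, perhaps phenolics, terpenoids or tropane esters.

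Next, measure broth microdilution MICs, keeping DMSO at roughly 1–2% or less with a matched solvent control, and use them to guide isolation from the most active fractions. An efflux-deficient or permeabilised E. coli would test the barrier explanation.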